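A materials chemist would assume that peptide fibres assembled more strongly will link up better under light. Yet acidifying them until they gel can reduce the linking, probably because the reaction needs a particular alignment. A runny solution can do better.

Similarly, ultrasound opens bacteria to give an extract that makes proteins, but excessive energy lowers its activity, possibly by releasing interfering material. Both processes have a best setting that extra effort overshoots.

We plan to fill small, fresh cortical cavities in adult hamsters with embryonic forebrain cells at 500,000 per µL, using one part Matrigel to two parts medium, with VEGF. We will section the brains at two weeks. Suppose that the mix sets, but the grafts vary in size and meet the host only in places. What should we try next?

A step that succeeds while its final product disappoints may already be pushed too far.

| Case | Drive | Wanted product |
|---|---|---|
| Peptides | Assembly | Linked fibres |
| Bacteria | Ultrasound | Active extract |
| Graft | Matrigel content | Continuous tissue |

If this pattern holds, enriching the mix would waste more animals. In mice, 1:2 and 1:3 can leave gaps, while 1:4 can set and fill better, though probably below the customary firm-gel threshold. Findings vary among labs, and hamsters may differ.

Try dilution next. Compare 1:3, 1:4 and 1:5 from one lot, allowing 10–30 minutes for setting. At two weeks, score area, consistency and gaps, and count vessels separately, because 1:5 may trade size for blood supply.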